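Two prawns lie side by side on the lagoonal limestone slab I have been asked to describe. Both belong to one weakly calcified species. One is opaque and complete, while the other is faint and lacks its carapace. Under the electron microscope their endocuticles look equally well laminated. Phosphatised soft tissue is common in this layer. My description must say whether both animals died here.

Matching laminae tempt me to say yes, but that is reasoning from lobsters. The little evidence available shows that cast prawn cuticle can keep even its finest inner layering, so neither fossil is yet a likely carcass.

I will confirm that neighbouring prawns routinely retain muscle, then search both for it. Whichever has muscle is a carcass. If the faint one is well exposed and ultraviolet spectra match only reference cuticle, I will call it a moult. Its lost carapace supports that if everything else is articulated and burial was gentle and fast.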